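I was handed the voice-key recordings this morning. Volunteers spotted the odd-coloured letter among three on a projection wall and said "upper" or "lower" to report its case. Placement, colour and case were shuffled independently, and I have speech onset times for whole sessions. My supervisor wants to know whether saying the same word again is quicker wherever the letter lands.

Suppose the last answer helps only at its own spot. I still couldn't rule out older answers helping elsewhere. That pattern isn't firmly established, so I'll check by fitting eight lags together, separating same-spot from different-spot benefits.

I also need to allow for partial spread. I'll score each earlier answer +0.5 if it matches and −0.5 otherwise, multiply by λ^(lag−1) for forgetting and by a spatial weight, and sum to predict onset time. I'll try three weights: one everywhere, one only at the same spot, and exp(−distance/σ). Then I'll compare AIC, fitting λ and σ per speaker.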